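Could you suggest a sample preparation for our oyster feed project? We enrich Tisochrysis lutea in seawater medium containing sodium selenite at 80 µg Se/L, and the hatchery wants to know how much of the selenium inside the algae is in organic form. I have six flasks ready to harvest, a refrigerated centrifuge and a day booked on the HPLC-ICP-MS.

The customary isotonic saline rinse dilutes trapped medium but can leave surface-bound selenite, which then counts as intracellular and lowers your organic percentage. Instead, resuspend and centrifuge the algae three times in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Phosphate probably displaces selenite, and it largely spares organic selenium. Few species have been tested, so compare one, two and three washes, with and without phosphate. Judge by the cell extracts, since bound selenite may never enter a rinse. Selenite per cell should level off while organic peaks hold.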